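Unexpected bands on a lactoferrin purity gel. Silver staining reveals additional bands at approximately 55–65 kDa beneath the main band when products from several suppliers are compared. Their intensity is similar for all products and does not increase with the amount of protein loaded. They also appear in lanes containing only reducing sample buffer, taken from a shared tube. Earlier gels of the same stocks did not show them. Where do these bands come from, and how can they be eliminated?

The bands are almost certainly keratin from skin or dust, contaminating the shared sample buffer. Keratins run at about 55 to 65 kDa and show readily with silver. Bands that appear without sample and do not increase with loading cannot be coming from the lactoferrin.

Discard the shared tube and make fresh buffer with clean water and a new supply of reducing agent, using 50 mM DTT final. Wear fresh gloves, use unopened tips and tubes, and freeze single-use aliquots. Prepare new samples from the original stocks, since anything already mixed with the old buffer is contaminated.

To confirm, run old buffer, fresh buffer and fresh buffer without reductant, with empty lanes between them. Bands with the old buffer alone settle it. If both reducing buffers give them, suspect another contaminated ingredient or the reductant itself, which can cause silver staining artefacts in this region. Replace the remaining ingredients, lower DTT to 10 mM and, after heating and cooling, add iodoacetamide to about 50 mM for 20 minutes in the dark. If staining crosses the empty lanes, wash the plates and tank and replace the running buffer.

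Should traces persist, compare the products using colloidal Coomassie at 2 to 5 µg per lane. It rarely shows trace keratin and is more quantitative than silver for purity estimates.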